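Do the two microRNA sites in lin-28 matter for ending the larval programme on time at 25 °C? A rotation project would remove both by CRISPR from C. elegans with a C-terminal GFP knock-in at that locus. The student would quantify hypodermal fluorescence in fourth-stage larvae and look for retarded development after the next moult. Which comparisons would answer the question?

Removing the sites raises LIN-28, and enough late activity retards development. C-terminal GFP lowers net activity and hides this defect, although the parent looks normal. It follows that tagged animals alone cannot answer the question.

Make the same deletion in untagged worms. Calculate expression as tagged mutant over tagged parent fluorescence in stage-matched hypodermis, and compare the mRNA increases by RT-qPCR. If they agree, present that ratio alongside the untagged phenotype. If they differ, do not use it to explain that phenotype. Judge the sites' importance from the untagged mutant against its parent.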